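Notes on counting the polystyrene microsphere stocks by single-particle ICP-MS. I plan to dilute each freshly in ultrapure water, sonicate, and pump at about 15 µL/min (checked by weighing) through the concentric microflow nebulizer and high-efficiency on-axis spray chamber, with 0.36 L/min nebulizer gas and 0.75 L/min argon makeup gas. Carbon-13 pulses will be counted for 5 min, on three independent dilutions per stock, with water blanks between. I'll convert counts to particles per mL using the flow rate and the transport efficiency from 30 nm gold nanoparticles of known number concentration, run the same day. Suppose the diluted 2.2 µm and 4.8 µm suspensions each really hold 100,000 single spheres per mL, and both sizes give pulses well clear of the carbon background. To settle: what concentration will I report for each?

The obvious expectation is 100,000 per mL for both. Five minutes delivers 75 µL, or 7,500 spheres, which is enough for good counting statistics with little pulse overlap. Dividing by the transport efficiency should recover the true concentration.

That assumes the spheres reach the plasma as often as the gold does. A 30 nm particle simply rides in its droplet, which shrinks to almost nothing as it dries. A microsphere keeps its inertia, and its stopping distance scales with diameter squared, so the 4.8 µm spheres have nearly five times that of the 2.2 µm spheres. They are also comparable in size to the fine droplets that travel best, and so are more readily lost to the chamber walls and injector. Low flow and an on-axis chamber reduce these losses, but are unlikely to remove them near 5 µm. Clear pulses only ensure that I count the spheres that arrive, and all three dilutions will share the bias.

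I should therefore expect close to 100,000 per mL for the 2.2 µm spheres, but an underestimate for the 4.8 µm spheres. The shortfall depends on my hardware and has to be measured. If their efficiency were half that of gold, for example, I would report 50,000 per mL. Before reporting the larger stock, I will calibrate with size-matched polystyrene counted independently by haemocytometer or Coulter counter.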